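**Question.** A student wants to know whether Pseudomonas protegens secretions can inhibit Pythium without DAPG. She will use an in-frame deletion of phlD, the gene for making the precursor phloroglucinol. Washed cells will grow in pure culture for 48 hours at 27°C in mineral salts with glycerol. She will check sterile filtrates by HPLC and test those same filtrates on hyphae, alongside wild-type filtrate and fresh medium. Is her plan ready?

**Model answer.** Blocking one step and scoring an end effect can mislead if the surroundings replace what was lost. Gently opened, non-replicating HIV particles, for example, make DNA without their usual core stabiliser, possibly because residual membrane does its job. In soil, a phlD mutant may likewise obtain phloroglucinol and finish DAPG with its remaining enzymes.

This requires an outside source of precursor within reach of the cells. Here they grow alone on salts and glycerol, with no plant, neighbour or soil to provide it, and are filtered out before the assay. The liquid tested for inhibition is also the liquid analysed for DAPG.

The plan is ready. She should use the phlD mutant as proposed, and read any inhibition by its filtrate, relative to fresh medium, as activity that does not require DAPG.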